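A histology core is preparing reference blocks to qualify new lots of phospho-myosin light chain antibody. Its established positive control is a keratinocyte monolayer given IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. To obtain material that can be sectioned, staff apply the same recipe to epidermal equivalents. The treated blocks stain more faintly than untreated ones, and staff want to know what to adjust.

The faint staining may be correct. This cocktail can lower myosin phosphorylation in stratified tissue despite raising it in monolayers, even on soft substrates. Before changing reagents, verify IL-36γ or IL-8 induction and brightening in a parallel monolayer. Nuclear YAP and disrupted junctions accompany either direction, so they do not indicate antibody failure. Process blocks identically and compare background-subtracted epidermal means. The decrease is not widely documented, so repeat it in fresh cultures. If it holds, use untreated equivalents as the positive reference, looking for continuous suprabasal phospho-Thr18/Ser19 borders.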